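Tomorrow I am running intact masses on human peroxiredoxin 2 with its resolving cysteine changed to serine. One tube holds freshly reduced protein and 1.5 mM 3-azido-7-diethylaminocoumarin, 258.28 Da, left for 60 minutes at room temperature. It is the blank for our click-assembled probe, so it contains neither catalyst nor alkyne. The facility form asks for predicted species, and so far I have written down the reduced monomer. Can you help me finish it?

Add two species to the form: monomer plus 230.27 Da and monomer minus 32.06 Da. Your blank can react, because the peroxidatic thiol can attack this azide unaided under those conditions. The heavier product is a sulfenamide, calculated as 258.28 less 28.01 for departing nitrogen. The lighter one has lost sulfur, possibly through adduct breakdown in the instrument. Ask the facility to process masses below the monomer too. The limited evidence does not tell us which peak will dominate. Submit vehicle-only and thiol-blocked samples to check that both products need azide and free cysteine.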